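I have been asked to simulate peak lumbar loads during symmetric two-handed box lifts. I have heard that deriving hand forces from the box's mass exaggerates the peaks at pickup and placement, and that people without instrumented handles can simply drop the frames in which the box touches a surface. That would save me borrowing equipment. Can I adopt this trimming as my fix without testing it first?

No, trimming is only something to try when load cells are unavailable. The dependable remedy is to measure the hand forces. Mass-based forces raise most pickup and placement peaks by up to about a quarter and shift their timing, but real peaks can fall in the very frames I would discard.

Results also differ between labs, so I need to see what my own setup does. For a few trials, I'll plot the vertical pelvis residual, the artificial force keeping the model balanced, against time with L5/S1 force and surface contact. Wherever it exceeds 5% of peak net external force at a spinal peak, that peak is unverified. If that happened and I had no handles, I could try trimming and inspect the residual again, but I could not call what remained the task maximum.

Since peaks are the whole job, I'll borrow six-axis handles. I'll record them with the markers and ground reactions, and apply their forces and moments in laboratory coordinates, with no box mass added to the model.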